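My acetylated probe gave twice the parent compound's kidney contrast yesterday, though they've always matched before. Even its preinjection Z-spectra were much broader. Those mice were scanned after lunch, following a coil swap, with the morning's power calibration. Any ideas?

The likeliest explanation is that the morning's calibration delivered too much saturation power after the coil swap. The spectra were broad before injection, so the probe can't have caused that. Higher B1 broadens direct water saturation, increases magnetization transfer and can boost CEST. At low saturation efficiency, contrast scales roughly with B1 squared, so a 40% overshoot, about 3 dB, could double it.

Poor shimming is the next candidate, since it also broadens spectra, and a shifted water frequency creates false asymmetry. Check yesterday's water linewidths, B0 maps and Z-spectrum minima. Similar linewidths with deeper saturation far from water, around 10 to 20 ppm, point to power. Wider lines or displaced minima point to shim or frequency. If you swapped only a receive coil, transmit power should change less, so check the shim and coil decoupling first.

The quickest direct test needs no mice. Put one phantom in each coil setup, using the morning's power settings, and acquire a B1 map and Z-spectrum. Then tune, match, shim and recalibrate the afternoon setup and repeat. If the difference disappears, you have your answer. Use a saline load similar to a mouse, since loading affects B1.

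I wouldn't pool yesterday's groups or simply rescale the contrast. You can correct frequency shifts from full Z-spectra, but reliable B1 correction generally needs data at several powers. Rescan both compounds on one coil in alternating order, with a fresh power calibration, local kidney shim and B0 map for each mouse. Overlay each baseline on a known good spectrum before injecting, which catches this problem before it costs a dose.

If the doubling survives with matching baselines, check hydration, body temperature and time under anesthesia, all of which affect renal handling. Then measure both the acetylated and parent forms in kidney by LC-MS to see whether exposure really differs.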